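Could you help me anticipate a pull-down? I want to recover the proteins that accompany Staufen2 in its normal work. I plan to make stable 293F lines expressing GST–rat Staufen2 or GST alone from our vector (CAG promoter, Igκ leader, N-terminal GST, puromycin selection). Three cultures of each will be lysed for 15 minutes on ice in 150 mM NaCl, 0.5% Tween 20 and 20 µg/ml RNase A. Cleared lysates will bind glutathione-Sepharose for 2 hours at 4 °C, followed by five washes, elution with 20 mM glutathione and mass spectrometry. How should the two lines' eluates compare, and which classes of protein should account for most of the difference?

The part of your vector that matters most here is the Igκ leader. It is a signal peptide, so it will direct both GST and GST–Staufen2 into the endoplasmic reticulum as they are translated. Staufen2 normally works in the cytosol and nucleus, so your bait will be separated from its partners by a membrane. GST alone should be largely secreted, while the fusion may be secreted or retained, possibly misfolded or abnormally glycosylated. This leader is efficient, so little bait should remain cytosolic.

Lysis could let the fusion meet cytosolic proteins, but binding in dilute lysate is a poor substitute for assembly in cells. RNase A will further reduce recovery by cutting the RNA that bridges many Staufen2 associations. Overexpression and tagging can also produce spurious partners, although that is minor beside putting the bait in the wrong compartment.

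I would expect modest bait yields from both lysates, with the fusion eluate enriched mainly for ER folding and quality-control proteins, such as BiP, GRP94, protein disulfide isomerases and, if it is glycosylated, calnexin and calreticulin. Both eluates should share endogenous glutathione-binding proteins. Some ribosomal or RNA-binding proteins may attach after lysis, but they would not reliably represent Staufen2's normal complexes.

Remove the leader from both constructs before making the lines, then confirm cytoplasmic expression in a transient transfection. Running the corrected pull-down with and without RNase will help distinguish protein contacts from RNA-bridged companions.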